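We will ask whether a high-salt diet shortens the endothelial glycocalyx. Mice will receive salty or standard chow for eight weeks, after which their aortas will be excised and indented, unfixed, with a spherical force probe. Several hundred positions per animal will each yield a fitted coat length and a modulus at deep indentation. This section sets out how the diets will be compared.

Fits from mouse aorta can fall into two populations: long and soft where glycocalyx remains, short and about fivefold stiffer where it is depleted. Mean length therefore confounds coverage with thickness. Is the short length a coat at all? Our best guess is that it mainly reflects the cell resisting more at depth. Before averaging, we will plot modulus against length on logarithmic axes. Given two clusters that keep their positions while hyaluronidase shifts curves toward the stiffer, we will start by classifying curves and comparing diets on two outcomes, covered fraction and covered-site length.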